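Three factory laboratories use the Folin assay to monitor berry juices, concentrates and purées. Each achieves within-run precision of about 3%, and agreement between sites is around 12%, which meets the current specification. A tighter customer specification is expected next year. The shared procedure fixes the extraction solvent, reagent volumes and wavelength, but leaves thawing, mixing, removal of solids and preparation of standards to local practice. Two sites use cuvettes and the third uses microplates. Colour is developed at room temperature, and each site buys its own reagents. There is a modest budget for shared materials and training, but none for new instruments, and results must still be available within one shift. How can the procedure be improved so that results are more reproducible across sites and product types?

Standardise sample preparation and calibration first. With 3% precision within runs, most of the disagreement is probably systematic, and those are the steps left to local practice.

To locate it, circulate a gallic acid solution, a clarified extract and frozen aliquots of each product, for triplicate analysis on three days. Disagreement on the solution points to calibration or colour development, additional disagreement on the extract to matrix or timing effects, and disagreement only on products to preparation.

Solids are the likeliest problem, especially in purées, because they carry phenolics and settle quickly. Thaw sealed samples in water at 20 °C for a fixed time, homogenise the whole container and sample by weight. Dilute concentrates by weight to a set Brix. Fix the extraction time and ratio, and when solids are removed. Spinning or filtering before adding reagent can lower results by more than your sites now differ, probably because fine particles still hold phenolics after extraction. The loss depends on the product, so compare clarifying before and after colour development on a split extract of each. Where it matters, have every site react the well-mixed, cloudy extract and filter (0.22 µm nylon) just before reading, treating standards and blanks alike and checking that the filter retains no colour. If the gap is negligible or the specification covers only soluble phenolics, centrifuge first at a force every site can reach, such as 3,000 g for 15 minutes. Specify g, since rpm does not transfer between rotors.

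Buy single lots of Folin reagent and gallic acid centrally. State results as anhydrous gallic acid, because confusing it with the monohydrate alone causes an error of about 10%. Use the same six standards, freshly diluted in matching solvent, and specify the carbonate concentration and hydrate form too.

Fix the addition order, the delay before carbonate (say five minutes) and development (say 60 minutes at 25 ± 1 °C), using an existing bath or insulated water box. Both reading formats can stay, provided plates are covered, filled quickly and carry their own standards. If you filter after the reaction, or the plate site remains biased, have that site react in tubes and transfer for reading.

Spend the remaining money on one joint training session and a year's frozen control juice and purée, charted with every run, with blind exchanges quarterly. Agreement of 5 to 8% is a reasonable target, and the procedure still fits a shift. Run old and new versions together on about twenty samples before agreeing the customer specification, because the mean values may shift.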